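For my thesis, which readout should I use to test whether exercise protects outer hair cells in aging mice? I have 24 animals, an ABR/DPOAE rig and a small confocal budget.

Use endpoint outer hair cell counts as your primary readout, because aging mice can keep nearly normal emissions despite extensive cell loss, especially apically. Back them up with DPOAE thresholds, which reflect function, cost little and can be repeated, so each mouse supplies its own baseline.

I'd randomize 12 mice to running wheels and 12 to locked wheels, balanced for sex and baseline hearing, and house them in the same room so wheel noise is comparable. Test at baseline, midway and at the end. Use f2 from 8 to 32 kHz in half-octave steps, an f2/f1 ratio of 1.2, and L2 from 20 to 70 dB SPL in 5 dB steps, with L1 10 dB higher. Keep the mice at 37°C and check their eardrums.

Choose one primary comparison beforehand, such as outer hair cell density in one region, because this sample will only detect fairly large effects. C57BL/6J mice show clear loss by 6 to 12 months, starting at the base, whereas CBA/CaJ need closer to two years and can lose apical cells first.

For counts, stain one cochlea per mouse with myosin VIIa and phalloidin and score it blind, as cells per 100 micrometers at matched places from apex to base. For percent survival, add a few young ears of the same strain. Widefield fluorescence is usually enough, saving the confocal for figures. Add ABRs in the same sessions, and if emissions differ but counts don't, consider prestin or strial changes, using the other ear you have fixed and stored.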